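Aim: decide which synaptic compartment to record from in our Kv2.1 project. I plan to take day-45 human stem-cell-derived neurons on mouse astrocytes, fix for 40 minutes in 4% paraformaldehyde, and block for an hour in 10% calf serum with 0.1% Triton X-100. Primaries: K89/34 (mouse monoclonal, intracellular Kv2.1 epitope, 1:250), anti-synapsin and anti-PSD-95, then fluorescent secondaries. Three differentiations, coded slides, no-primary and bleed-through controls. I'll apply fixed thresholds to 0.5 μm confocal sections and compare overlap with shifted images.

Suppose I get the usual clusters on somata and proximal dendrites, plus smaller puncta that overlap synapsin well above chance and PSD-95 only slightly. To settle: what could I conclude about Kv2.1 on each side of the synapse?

The obvious reading is that, besides its familiar somatodendritic clusters, Kv2.1 is present at presynaptic terminals, with little at the postsynaptic density. Confocal imaging can't resolve the cleft, but a consistent preference for synapsin over PSD-95, each compared with its own shifted baseline, favors the presynaptic side.

Could the antibody create that asymmetry? The puncta would be false if K89/34 bound something else concentrated in terminals, which my no-primary control wouldn't reveal. However, this is a well-characterized, highly selective monoclonal, and it would be giving the expected pattern in the same cells. General stickiness is also a poor explanation for a preference for one synaptic marker. Off-target binding is possible but unlikely.

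Alternatively, 40 minutes of fixation might hide the epitope within the postsynaptic density. The somatic clusters would show that it survives fixation, and PSD-95 staining would show that antibodies can reach at least part of the density. Selective masking could still conceal some channels, but Kv2.1 typically clusters at junctions between the plasma membrane and endoplasmic reticulum, so I have little reason to expect a large pool there. Masking also couldn't create the synapsin-associated signal that guides my choice.

The first reading holds. I could conclude that Kv2.1 is associated with presynaptic terminals and shows little detectable enrichment at postsynaptic densities, without claiming it is absent there. I'll record from the presynaptic side to find out whether those channels are functional.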